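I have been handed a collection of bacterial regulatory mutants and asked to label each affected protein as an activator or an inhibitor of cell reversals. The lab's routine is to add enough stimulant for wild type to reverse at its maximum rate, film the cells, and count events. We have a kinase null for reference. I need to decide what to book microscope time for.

A quick pass at that dose could put an inhibitor in my activator column. Losing a brake during strong stimulation can shut switching down, apparently through excess signal, leaving cells that look like the kinase null. Myxococcus FrzE receiver mutants behave this way. I don't know that ours will, so I have to check.

I'll book time for every genotype from zero stimulant through the wild-type plateau, with extra doses near half the plateau concentration. I'm looking for curves that begin above wild type and end below it, which a forced saturating fit would hide.

For any such strain, my most informative move is to remove a nonessential amplifier. If weakening the pathway brings reversals back, a shortage of signal becomes hard to defend. I'll need the amplifier single mutant for comparison.

I should also activate the pathway genetically to exclude stimulant toxicity, and confirm rare reversals with a polarity marker. Even with rescue, I'll report over-signaling as an inference, since these experiments won't reveal the mechanism.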